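An enzymologist would naturally assume that a blank lane, in a gel cast with bacterial walls, contains no wall-cutting enzyme. Yet a clear band appears only when material is actually lost. A weak enzyme can go unnoticed, probably because the wall's many crosslinks hold the nicked pieces together.

An immunologist might equally dismiss T cells that fail to proliferate against a tumour. Some of those cells kill it nonetheless. Division possibly needs encouragement that the tumour doesn't provide. Each observer has taken the absence of one consequence for the absence of the activity.

**Exercise**

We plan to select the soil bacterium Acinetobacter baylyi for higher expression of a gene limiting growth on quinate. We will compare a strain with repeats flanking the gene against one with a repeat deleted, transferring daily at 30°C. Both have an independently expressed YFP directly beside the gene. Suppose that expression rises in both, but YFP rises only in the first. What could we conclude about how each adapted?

**Solution**

Flat YFP is our blank lane. Just as cutting needn't dissolve a wall and killing needn't bring division, copying a useful gene needn't copy its useless neighbour. The cases share this reasoning, though no mechanism. Declaring that the deletion switched adaptation to promoter mutations could therefore be wrong, since it may merely have changed where duplications end. And whereas a more fragile wall can improve the gel, a brighter marker wouldn't help here, because an omitted marker has no increase to detect.

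The result supports amplification in the first strain and leaves the second unresolved. In E. coli, duplications form without flanking repeats, can outcompete promoter changes, and can exclude an adjoining marker. To learn whether that happens here, measure the selected gene by qPCR against a distant single-copy locus, relative to the ancestor, avoiding prolonged unselected growth. Sequence the same clones' promoters, and divide the background-corrected fold rise in expression by copy number. Extra copies with a ratio near one would indicate amplification alone, while a clearly higher ratio would suggest an additional mutation.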